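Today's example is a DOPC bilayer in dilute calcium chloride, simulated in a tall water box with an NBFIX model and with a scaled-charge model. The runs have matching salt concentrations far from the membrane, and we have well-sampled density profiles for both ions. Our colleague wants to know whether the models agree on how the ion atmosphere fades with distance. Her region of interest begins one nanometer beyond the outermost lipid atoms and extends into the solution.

A density profile records an ion's depth and says nothing about what it touches. Among the headgroups, where water and lipid mingle, a hydrated calcium ion and a coordinated one can share a depth. That is how these two kinds of model can give similar curves on phosphatidylcholine while NBFIX binds far less. If we were comparing binding, we would count ions within 0.325 nm of phosphate or carbonyl oxygens.

But look at where her region starts. There are no lipid oxygens within reach, so every ion there is free of the membrane, and the profile has no two populations to confuse. It measures exactly what she asked about.

So we overlay the profiles as usual. Center each frame on the bilayer, use identical bins, average the two sides, and divide each curve by its bulk value. Estimate uncertainties from blocks of the trajectory, then compare how calcium and chloride approach their plateaus. If the curves agree within error across her region, she can report that the models agree on the diffuse layer.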